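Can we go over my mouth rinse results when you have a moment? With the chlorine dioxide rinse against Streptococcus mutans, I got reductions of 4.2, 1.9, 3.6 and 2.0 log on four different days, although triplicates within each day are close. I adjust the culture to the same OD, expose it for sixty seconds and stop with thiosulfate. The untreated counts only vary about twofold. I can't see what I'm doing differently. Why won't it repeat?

My best bet is that the chlorine dioxide concentration differs between days. Tight triplicates point to something shared by a whole day's run, and chlorine dioxide is volatile and light sensitive, so the dose can change while your technique stays the same. I'd check these in order:

1. The rinse may vary with bottle age, headspace or time standing in an open tube. If it needs activating, the interval after mixing matters too. Use full, tightly capped amber bottles, fix that interval, and measure the concentration just before exposure, for example by DPD with glycine. Many "stabilized" rinses are mostly chlorite and release chlorine dioxide when acidified, so record the pH of the test mixture as well.
2. Medium carried over with the cells may vary. Broth consumes chlorine dioxide, while acid from S. mutans can activate chlorite. Wash the cells twice and resuspend them in the same buffer each time.
3. The culture may differ despite the matching OD. Growth phase, acid adaptation and clumping can all affect survival. Harvest at a fixed age from medium without sucrose, vortex consistently, and check for clumps under the microscope.

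First, see whether your 4.2 and 3.6 days coincided with newly opened or freshly mixed rinse. Then, on one day, test two independently grown cultures, washed and unwashed, against both a fresh bottle and your current one. A difference between bottles implicates the rinse, an effect of washing points to carryover, and a difference between washed cultures points to the cells. Hold everything at one temperature, since that matters over sixty seconds.

If none of those explains it, verify neutralization with fresh thiosulfate, because residual chlorite can persist after quenching, and keep the delay before plating short and fixed. Running a chlorhexidine reference with its own neutralizer each day will also show whether the cells' general susceptibility is shifting. Keep all four results, and treat each day as one independent replicate.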